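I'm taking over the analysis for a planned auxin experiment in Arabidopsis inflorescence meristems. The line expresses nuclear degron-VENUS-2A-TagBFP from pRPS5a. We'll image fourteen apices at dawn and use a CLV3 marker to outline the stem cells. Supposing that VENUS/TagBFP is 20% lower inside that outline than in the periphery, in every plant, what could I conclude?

I'd be attributing a change in a fraction entirely to one process acting on its numerator. That works only if top and bottom otherwise stay proportional. When they don't, the error repeats in every sample, so consistency offers no comfort.

I remember this from AKT blots. Long treatment with ATP-competitive inhibitors can deplete the total protein, and phosphorylated-over-total then rises partly because the total fell.

TagBFP is my total. Making it alongside VENUS guarantees equal production, but not proportional fluorescence. In fact, this design reads low at the center with no degron present. The cause is unknown, so I can't blame either color. Some or all of my 20% could be baseline, and I'd overestimate stem-cell auxin signaling.

From the sensor alone, I could report the dip and leave its meaning open. To say more, I need a matched nondegradable line, imaged identically and aligned on CLV3. I'll map its ratio, then divide the sensor's mean center/periphery value by the control's, bootstrapping plants from both. If both gave 0.8, the quotient would be one and I'd have no evidence of extra signaling. I'll claim it only if the interval lies convincingly below one.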